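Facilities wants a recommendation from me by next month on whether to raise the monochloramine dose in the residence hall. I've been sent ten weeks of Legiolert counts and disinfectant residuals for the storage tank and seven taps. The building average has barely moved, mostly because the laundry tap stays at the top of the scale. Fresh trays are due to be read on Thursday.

Brown or turbid wells can come from bacteria other than *Legionella pneumophila*, and those bacteria can occupy a single tap. The laundry readings could therefore be wrong every week even if the tank's are right. I might end up raising the dose to chase a different organism.

On Thursday I'll hold all eight trays and randomly select ten positive wells from each, covering both sizes, or take all if there are fewer. I'll open them at BSL-2 for species-specific PCR. Even ten out of ten only puts the true-positive fraction above about 74% with 95% confidence, so I'll state the number tested.

A single failure means checking that tray's other positives and looking up the most probable number again from confirmed wells. If I can't, the tray is unquantifiable. Discounting by the pass rate won't do, because the scale is nonlinear and a full tray gives only a minimum.

The older counts stay presumptive, and I'll base the dose recommendation on confirmed resampling. Even if the laundry signal proves false, *Legionella* could be persisting in the tank.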